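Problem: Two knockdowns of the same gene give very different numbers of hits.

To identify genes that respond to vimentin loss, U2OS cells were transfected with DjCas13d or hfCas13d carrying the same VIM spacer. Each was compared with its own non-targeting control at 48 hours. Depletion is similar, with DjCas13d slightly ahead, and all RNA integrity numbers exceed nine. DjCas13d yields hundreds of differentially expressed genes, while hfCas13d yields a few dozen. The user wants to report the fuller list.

Vimentin is a highly expressed cytoskeletal gene, so the longer list is suspect. Plentiful target activates plenty of Cas13d, which then cleaves unrelated transcripts. DjCas13d can raise and lower hundreds of genes this way without harming integrity scores. Non-targeting controls miss the effect because their enzyme remains inactive.

1. Check VIM abundance in the controls. The top 5% of transcripts are risky, and no lower level is proven safe.

2. Base the report on hfCas13d. At similar depletion, distrust changes found only with DjCas13d.

3. See whether Cas13d reads decreased in the targeted samples.

4. Test both enzymes with an untargeted fluorescent reporter, because results differ among labs. After 24 to 48 hours, divide fluorescence with the VIM guide by fluorescence with the control guide for each enzyme. Repeated values below one suggest collateral activity, although normal values cannot rule it out.

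5. Validate the important genes with a method that does not use Cas13.

For future abundant targets, start with hfCas13d and improve weak knockdown by changing guides.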